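It is easy to write off an adapted yeast strain when, after being raised on xylose, it consumes that sugar in acetic acid no faster than its parent. Raised on glucose, the same strain may win comfortably. Its talent possibly lies in switching sugars under stress, which the first test never required. An assay can miss any ability that it does not call upon.

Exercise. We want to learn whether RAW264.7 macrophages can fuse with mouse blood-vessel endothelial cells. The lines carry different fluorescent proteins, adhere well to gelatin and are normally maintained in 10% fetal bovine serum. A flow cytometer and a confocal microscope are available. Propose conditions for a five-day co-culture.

Solution. Maintenance conditions are designed to make few demands, so carrying them into a test of capacity risks a false negative. Continued feeding would be like raising the yeast on xylose, with fusion as the overlooked talent.

Yeast cannot tell us which demand to impose, and here the change belongs during the assay rather than before it. With lymphatic endothelium, these macrophages rarely form hybrids in rich serum but do so readily without it, possibly as a stress response. For blood-vessel cells, this is a suspicion to test.

Seed one macrophage per 2.5 endothelial cells in 5% serum overnight. Wash three times, then compare serum-free, low-glucose DMEM containing 1% BSA against 10% serum, sampling daily. Follow survival in starved monocultures. If serum masks fusion, the serum-free wells should contain more double-positive cells with mixed cytoplasm and several intact nuclei.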